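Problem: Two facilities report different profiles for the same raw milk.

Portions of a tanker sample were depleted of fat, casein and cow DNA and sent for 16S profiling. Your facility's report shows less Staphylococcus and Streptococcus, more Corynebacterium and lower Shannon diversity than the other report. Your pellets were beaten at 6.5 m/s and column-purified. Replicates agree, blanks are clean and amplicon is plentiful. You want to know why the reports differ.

Suspect selective lysis, and ask whether the other facility uses enzymes. Even forceful beating can produce this pattern while yield stays normal.

To correct it, add these steps ahead of the beads and column:

1. Shake the pellet for 30 minutes at 37 °C and 350 rpm in 450 µL Solution MBL with 100 U mutanolysin and lysozyme (25 µg/mL final is reasonable).
2. Add 10 µL proteinase K (12.5 mg/mL) and continue for 30 minutes at 55 °C.
3. Hold at 70 °C for 10 minutes.

Experience with this remedy is mixed, so confirm it on replicate portions with and without digestion. Look for shifts in genus shares and diversity that exceed replicate variation.

Higher diversity does not prove accuracy, and neither does harsher treatment. Run the full procedure on a whole-cell mock containing staphylococci, streptococci, Gram-negatives and Corynebacterium, which gentle beating can under-recover. Test 4 m/s for 10 seconds and 6.5 m/s for six 30-second runs, and retain whichever lands nearer the known composition.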